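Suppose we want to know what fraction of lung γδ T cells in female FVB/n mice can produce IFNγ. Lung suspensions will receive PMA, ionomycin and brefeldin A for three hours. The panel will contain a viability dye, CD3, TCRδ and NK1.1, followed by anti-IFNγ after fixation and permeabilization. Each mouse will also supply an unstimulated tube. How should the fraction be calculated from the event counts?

Brefeldin A traps newly made IFNγ inside its producer, so each IFNγ⁺ event represents a producing cell or background. With P positives among N viable CD3⁺ TCRδ⁺ events, the raw fraction is P/N. The unstimulated tube supplies the background, P₀/N₀.

Strain becomes a concern when NK1.1 stands in for cytokine production during live sorting, since it favors IL-17-biased cells in FVB/n. Here the cells are fixed and IFNγ itself is stained, so NK1.1 enters neither count. Calculate P/N − P₀/N₀ for each mouse and report it as usual.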